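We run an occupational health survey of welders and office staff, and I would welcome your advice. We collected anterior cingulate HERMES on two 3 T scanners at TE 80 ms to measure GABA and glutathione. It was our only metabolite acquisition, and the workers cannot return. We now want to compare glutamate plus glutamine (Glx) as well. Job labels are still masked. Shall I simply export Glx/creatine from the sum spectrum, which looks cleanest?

Export Glx from the GABA difference spectrum too, and prespecify that as your main estimate. It uses just as many transients. Despite appearances, sum-spectrum Glx generally has greater relative spread in adults and can vary with linewidth, so poorer shims in one workforce could imitate an exposure effect.

While the labels are masked, compute each estimate's SD/mean and its correlation with linewidth, separately by scanner. Extra spread in the same workers suggests measurement noise. Published experience is inconsistent, so this tells you whether the usual ordering holds for you. Inspect frequency drift as well, because it changes how much Glx is co-edited.

Then unmask, compare spectral quality between occupations, and model Glx/creatine on occupation, linewidth and scanner. Repeat with the sum as a sensitivity analysis, and never pool the two.

Present the finding as exploratory. Tighter values do not prove accuracy, and neither estimate reliably identifies the people who would read high or low on short-TE PRESS. Scaling to published PRESS means will not fix that, so include same-voxel PRESS in any confirmatory survey.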